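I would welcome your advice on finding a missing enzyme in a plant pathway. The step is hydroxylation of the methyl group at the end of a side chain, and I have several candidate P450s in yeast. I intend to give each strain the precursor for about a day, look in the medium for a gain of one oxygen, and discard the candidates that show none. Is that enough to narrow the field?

Hydroxylating a terminal methyl group makes a primary alcohol, which is a risky sole target after so long a feeding. Yeast carrying pinoxaden-oxidizing grass CYP81s yields the carboxylic acid after a day, while the plant's alcohol cannot be detected in the medium. The alcohol may be oxidized onward in the culture, or it may be eluding the analysis.

Your precursor could well behave differently, so find out directly. Above all, search at +29.974 Da for the acid in addition to +15.995 for the alcohol, and include +13.979 for the aldehyde. If the precursor is an ester, apply those shifts to the hydrolyzed form too. Sample each strain and an empty-vector control at around 3 and 24 hours. A P450-dependent acid, identified by fragmentation or a standard, keeps a candidate in the running.

Then test the blanks as microsomes at a matching precursor concentration, since each assay picks up some activities that the other misses. Discard only those candidates that give neither product in either assay.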